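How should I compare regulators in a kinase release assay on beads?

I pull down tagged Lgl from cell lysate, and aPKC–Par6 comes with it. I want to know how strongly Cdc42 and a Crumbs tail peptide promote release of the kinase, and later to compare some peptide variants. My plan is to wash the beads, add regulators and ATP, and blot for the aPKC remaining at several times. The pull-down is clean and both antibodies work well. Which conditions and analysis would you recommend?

Best answer: Load the beads with Mg-ADP first. In cells, the stalled kinase probably retains ADP from its first phosphorylation of Lgl, and your regulators appear to speed its departure. Washed complexes mostly behave as if that pocket were empty, so ATP skips the regulated step. Expect ATP alone to release roughly four-fifths within a few minutes, even in cool conditions, making strong and weak regulators look alike.

1. Incubate washed beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and bring them to 16 °C. Try 10–15 minutes and leave the ADP in, though both choices need verifying.
2. Take a zero sample. Add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then immediately 100 µM ATP. Avoid long, warm regulator preincubations, which strip off kinase without ATP.
3. Hold at 16 °C and sample at 2.5, 5, 10 and 15 minutes. Separate the beads at once, wash once in Tris-buffered saline with 0.1% Tween-20, and add loading buffer.
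4. Normalize aPKC/Lgl to time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the unreleased plateau. Compare initial rates, k(1 − P), with ATP alone, using early slopes for slow curves.

Pocket occupancy is inferred from limited kinetic data and may vary between preparations, so begin by running ATP alone with and without loading. ADP should strongly suppress release, and wild-type regulators should restore it. If a fast initial drop remains, load longer or raise the ADP.

Also include regulators without ATP, and each regulator singly with ATP to assess cooperation. AMP-PNP should fail to replace ATP, because nucleotide-driven release requires phosphorylation. Ranking variants this way is untested. If they all match wild type, use less peptide, since 100 µM may be saturating.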